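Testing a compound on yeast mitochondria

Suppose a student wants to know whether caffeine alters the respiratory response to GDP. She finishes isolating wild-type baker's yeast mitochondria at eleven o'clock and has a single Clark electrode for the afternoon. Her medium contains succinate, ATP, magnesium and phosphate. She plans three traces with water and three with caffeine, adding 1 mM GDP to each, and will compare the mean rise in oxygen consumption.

Such traces arise because nucleoside diphosphate kinase turns GDP and ATP into GTP and ADP, and phosphorylation of that ADP accelerates respiration. Successive aliquots need not respond equally, however. The first can reach about 2.3 times baseline, while later ones reach only about 1.25 times, and continue to do so for hours.

In relative units, her control increments could therefore be 5, 1 and 1. Even if caffeine did nothing, its increments of 1, 1 and 1 would suggest nearly 60% inhibition. Rearranging the order merely moves the 5.

She should record an untreated first trace as a separate result and note every run's time since isolation. From 15–30 minutes later, she should repeat water controls until two consecutive increments (GDP rate minus baseline) match within normal repeatability. She can then compare caffeine and water in balanced order, replicating according to the plateau's scatter and closing with another control. The pattern is documented in only one strain and laboratory, and waiting alone may not suffice, so she must observe the plateau herself.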